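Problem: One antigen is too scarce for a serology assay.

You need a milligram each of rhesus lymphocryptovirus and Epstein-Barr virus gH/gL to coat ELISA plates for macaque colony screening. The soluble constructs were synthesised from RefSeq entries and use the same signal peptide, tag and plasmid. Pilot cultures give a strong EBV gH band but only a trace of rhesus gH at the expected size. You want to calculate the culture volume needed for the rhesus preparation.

A synthetic gene reproduces its database entry, mistakes included, and a mistake that preserves the reading frame can give a protein of normal size that hardly expresses. RefSeq rhesus lymphocryptovirus gH is a known example. Three additional bases near codon 614 insert one residue and alter several neighbours, with a cysteine lost and a proline introduced. Scaling up from this pilot would only make more of the wrong antigen.

Work through these steps before calculating a volume.

1. Find the record used for each order and the submission it came from. Treat the two as a single source.
2. Retrieve an independent sequence. For rhesus gH, use the long-read sequence of a clone from the same strain. Where a gene has no second sequence, read it from source DNA. Resequencing your synthetic plasmid will not help.
3. Align both protein versions with several related gH proteins and examine every mismatch, however high the overall identity.
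4. Look especially for clustered changes next to a gap, missing conserved cysteines and new prolines. Check the native DNA there for insertions or deletions that shift the frame and then restore it.
5. Rebuild with the version that both independent reads and conservation support. This is the step most likely to improve your yield.
6. Repeat the pilot with original rhesus, corrected rhesus and EBV gH, each with its gL and the same vector and tag. Blot a dilution series from equal total lysate protein, and normalise unsaturated signals to total protein. Recovery after changing only this segment identifies it as the cause.
7. If expression stays low, examine transfection, gL levels, solubility and real species differences.
8. Purify the corrected complex from pilot medium. Divide the milligrams required by the purified milligrams per litre to get the culture volume in litres.

Do not borrow the EBV yield or assume a fixed improvement. Assembly error is the suspected origin, and loss of a disulfide is an untested mechanism. The evidence concerns this one gene and does not discredit the rest of the genome.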